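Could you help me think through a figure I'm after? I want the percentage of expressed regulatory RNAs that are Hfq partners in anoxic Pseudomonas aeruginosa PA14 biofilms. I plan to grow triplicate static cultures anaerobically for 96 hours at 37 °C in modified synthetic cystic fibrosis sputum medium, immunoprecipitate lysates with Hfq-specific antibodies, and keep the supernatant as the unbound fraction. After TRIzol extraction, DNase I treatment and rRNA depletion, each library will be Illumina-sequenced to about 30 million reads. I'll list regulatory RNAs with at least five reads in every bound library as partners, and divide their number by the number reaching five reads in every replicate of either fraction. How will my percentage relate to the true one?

I'll follow an RNA that never binds Hfq through this procedure. It starts in a biofilm lysate rich in DNA, polysaccharide and ribosomes, any of which can trap it. It then meets antibody, beads and tube walls, all of which retain a little RNA however specific the antibody is. Washing reduces that carryover without eliminating it. TRIzol releases it along with the real partners, DNase leaves it intact, and rRNA depletion increases its share of the library. Finally, the bound library is amplified and sequenced to 30 million reads, however little RNA it began with.

How much carryover would matter? Five reads in 30 million is only about 0.17 per million. As a rough illustration, if background makes up just 1% of the bound library, it supplies 300,000 reads. A non-binder making up one ten-thousandth of that background would get 30 reads and pass comfortably. Only scarce non-binders would fail, and background could easily exceed 1%. Requiring all three replicates helps little, because carryover follows abundance and is reproducible.

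I also wonder about losing real partners during washing, or recovering short RNAs poorly. But a partner would have to disappear almost completely to fall below five reads, so I don't expect those losses to offset the false positives. Meanwhile, the denominator uses the same detection threshold, so the ratio mostly tells me how many detectable RNAs are also detectable on the beads.

I expect your percentage to overestimate the true one, probably substantially, and it could approach 100% even if only a minority bind Hfq. I would define partners by reproducible enrichment over input or the unbound fraction, and over a mock pull-down using control IgG or an hfq deletion strain. Add spike-ins to help normalisation, check the cutoff against known partners such as CrcZ, and divide by the regulatory RNAs expressed well enough to be tested.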